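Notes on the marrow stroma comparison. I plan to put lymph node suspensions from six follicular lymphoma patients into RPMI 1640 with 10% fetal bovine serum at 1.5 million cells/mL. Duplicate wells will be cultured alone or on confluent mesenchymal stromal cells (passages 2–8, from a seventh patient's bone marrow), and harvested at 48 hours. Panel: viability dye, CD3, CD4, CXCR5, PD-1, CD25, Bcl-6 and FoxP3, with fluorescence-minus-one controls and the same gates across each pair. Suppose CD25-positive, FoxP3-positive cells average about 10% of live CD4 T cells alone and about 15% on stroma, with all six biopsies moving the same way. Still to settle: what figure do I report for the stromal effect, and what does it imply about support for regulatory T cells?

Unrelated stroma could provoke an alloresponse, inducing CD25 and FoxP3 in conventional T cells. However, the shift requires about five extra positive cells per hundred CD4 cells. Roughly 1–10% might recognise a mismatched donor on professional antigen-presenting cells, but only a fraction would become FoxP3-positive. Marrow stroma has little HLA class II or CD80/CD86 and generally suppresses activation. Alloreactive expansion also takes roughly four to six days, against two here, so a substantial contribution is unlikely.

Medium exhaustion is similarly improbable. RPMI supplies about 11 mM glucose, while mostly resting lymphocytes plus stroma should consume roughly 1–4 mM over 48 hours.

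The denominator could also shrink. With regulatory numbers unchanged, reaching 15% would require losing about 37% more of the other CD4 cells than in the control. Stroma usually improves lymphocyte survival, making this unlikely, although absolute counts would confirm it.

The figure to report is a rise of about 5 percentage points, from 10% to 15% of live CD4 cells, or 1.5-fold, consistent across six patients. It indicates that this stroma favours cells with a regulatory phenotype. It does not distinguish preferential survival from FoxP3 induction or establish suppressive function.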